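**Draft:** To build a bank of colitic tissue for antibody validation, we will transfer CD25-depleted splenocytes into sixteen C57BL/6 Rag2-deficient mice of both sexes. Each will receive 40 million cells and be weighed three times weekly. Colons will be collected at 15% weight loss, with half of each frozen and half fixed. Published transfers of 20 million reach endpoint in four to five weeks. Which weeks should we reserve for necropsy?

**Comments:** The timetable is being borrowed from a smaller dose of the same mixture. This works only if scale affects nothing except speed. Where the components proliferate and regulate one another, a larger starting population can cross a threshold and settle into a different state altogether.

For these splenocytes, that state can be lasting health. Your dose carries roughly 6 million conventional CD4 cells, enough to restore a regulatory population in the company of B cells and leftover CD25−Foxp3+ cells. A collection triggered by weight loss might never happen, leaving you with months of cage charges and no tissue.

Going from 20 to 40 million can prevent colitis, so settle the dose before the calendar.

1. Stain the inoculum for CD4, CD25, Foxp3 and B220, and convert the fractions to viable cells per mouse.
2. Give about 3 million CD4+CD25− cells, or roughly 20 million splenocytes.
3. If more T cells are essential, deplete B cells and pilot that preparation against the standard one.
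4. Reserve necropsy for around day 28, taking any mouse that reaches a humane endpoint sooner, and confirm colitis in sections before banking.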